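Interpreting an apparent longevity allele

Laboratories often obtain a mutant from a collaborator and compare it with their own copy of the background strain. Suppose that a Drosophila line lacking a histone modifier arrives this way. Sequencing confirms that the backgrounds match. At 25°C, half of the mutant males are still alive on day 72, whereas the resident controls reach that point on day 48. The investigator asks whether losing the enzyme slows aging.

Examine the control first. Wild types in good health can attain medians near 70–90 days, so 45–60 deserves investigation, even allowing for diet and sex. Matching genomes does not match infections. Many outwardly normal stocks harbor Nora virus, which in controls alone can give a mutant a spurious advantage of around 30–60%. This range is provisional, and cleaning provides the practical test.

Screen each stock by RT-qPCR, including a positive control and a host reference gene. Choose flies aged three weeks or more, when titres tend to be higher. After any positive result, treat all lines by bathing embryos for three minutes in 3% bleach, then twice for one minute in distilled water. Agents within eggs, including sigma virus, survive this. Supply cultured commensals, avoiding feces or old medium from untested flies.

Cleanliness is easily lost. Keep treated lines apart, rescreen after at least two generations, and sample every cohort late in life.

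Finally, compare medians across at least three independent cohorts, alongside another wild type. Only a gap that survives cleaning justifies moving on to rescue or a second allele.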